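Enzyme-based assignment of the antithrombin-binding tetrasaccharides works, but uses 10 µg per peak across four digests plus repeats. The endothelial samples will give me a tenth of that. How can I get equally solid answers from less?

I'd keep the enzyme approach and shrink the readout by moving to capillary HILIC or ion-pair LC-MS in negative mode. Four digests and an untreated control at 50 to 100 ng each, in about 5 µL, let you run duplicates within 1 µg. Use volatile buffer, an internal standard and gentle source settings to limit sulfate loss.

Your already assigned tetrasaccharides now become reference standards. Matching mass, MS/MS and coelution can identify known peaks, reserving the full digests for new or ambiguous ones. If any terminal 2-O-sulfate assignment rests on Δ4,5-glycuronidase resistance alone, confirm it with Δ4,5 2-O-sulfatase, since 3-O-sulfated tetrasaccharides often resist the glycuronidase even with that position free.

Without sensitive MS, use fluorescent labelling with HPLC or capillary electrophoresis, labelling after digestion and checking recovery of the 3-O-sulfated species. Either way, rehearse on 1 µg of known material first.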